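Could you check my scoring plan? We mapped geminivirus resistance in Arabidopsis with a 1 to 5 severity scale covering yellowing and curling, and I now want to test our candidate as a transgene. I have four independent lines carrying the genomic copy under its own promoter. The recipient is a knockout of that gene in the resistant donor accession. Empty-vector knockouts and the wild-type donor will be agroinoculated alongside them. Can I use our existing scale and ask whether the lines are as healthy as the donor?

The usual approach is to keep the mapping scale and look for donor-like health. Its flaw appears when one gene enters a susceptible background that lacks the donor's other protective genes. Protection may then be partial, and one stubborn symptom can hide a large fall in virus.

Your recipient, however, is the donor with only this gene disrupted. The rest of its protection is still there, so full restoration is the right expectation. Go ahead with your scale.

1. Randomise about ten plants per line, with both controls and matching mocks.
2. Rate them blind at roughly 10, 14 and 28 days.
3. Compare each line with the empty-vector knockout using Mann–Whitney tests corrected for multiple comparisons. Show the donor's scores alongside to judge how complete the rescue is.
4. Measure viral DNA in young leaves by qPCR, and confirm with a bacteria-free inoculation.

Reproducible return to donor-like scores and loads in independent lines demonstrates complementation. If a line falls short, examine its transgene expression, splicing and protein level.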